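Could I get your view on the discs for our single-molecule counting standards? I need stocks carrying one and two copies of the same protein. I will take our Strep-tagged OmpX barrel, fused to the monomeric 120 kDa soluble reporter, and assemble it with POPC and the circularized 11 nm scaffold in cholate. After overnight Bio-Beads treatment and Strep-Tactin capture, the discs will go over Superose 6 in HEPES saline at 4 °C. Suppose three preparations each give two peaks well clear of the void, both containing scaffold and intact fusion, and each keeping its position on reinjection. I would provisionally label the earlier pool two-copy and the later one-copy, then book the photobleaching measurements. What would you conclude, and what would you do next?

Your assignment is plausible on size. An 11 nm disc with two scaffolds and roughly 200 POPC molecules weighs about 200 kDa. Each fusion adds nearly 140 kDa, giving about 340 kDa with one copy and 480 kDa with two. For compact particles that is only a 12% difference in radius, which would give overlapping peaks on Superose 6. However, your reporter is itself around 7 nm across and projects from the disc, so a second one could add more drag than its mass suggests. Two maxima are credible, though I would expect some mixing between the pools.

Several alternatives fit poorly. Empty discs should be lost at Strep-Tactin capture, and intact fusion with scaffold in both peaks argues against proteolysis or free protein. Large aggregates would run near the void, while rapidly reversible association should redistribute on reinjection.

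What survives is a stable, larger particle, such as an oversized disc with extra scaffold or two one-copy discs stuck together. Circularization makes oversized discs less likely, but a pair would weigh about 680 kDa and could give a cleanly separated, reproducible early peak. It would also bleach in two steps. Moreover, if only 70% of reporters are visible, nearly half of the detectable two-copy particles will show one step, so photobleaching alone would struggle to distinguish dark reporters from a mixed stock. For a counting standard, that ambiguity matters.

I would keep your provisional labels and book the measurements. While you wait, run a dilution series of both pools on one quantitatively stained gel and compare their fusion-to-scaffold ratios, so that differences in staining between the two proteins cancel. An early-pool ratio close to twice the late one supports your assignment, whereas a similar or intermediate ratio means that pool should not yet serve as the two-copy standard.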